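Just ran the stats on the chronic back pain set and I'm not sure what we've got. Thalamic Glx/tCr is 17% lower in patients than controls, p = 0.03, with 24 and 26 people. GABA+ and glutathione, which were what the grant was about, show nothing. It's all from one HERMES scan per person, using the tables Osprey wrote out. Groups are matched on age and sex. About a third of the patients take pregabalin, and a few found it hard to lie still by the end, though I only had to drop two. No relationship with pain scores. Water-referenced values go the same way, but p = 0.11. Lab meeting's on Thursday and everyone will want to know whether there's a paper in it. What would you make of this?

I'd call it a lead, with no convincing Glx finding yet. HERMES Glx can be noisy, especially in the thalamus, and may not rank people as short-TE PRESS would. It's also a secondary outcome, correcting for just three metabolites takes p to 0.09, and the 95% interval is roughly a 2% to 32% reduction. The water-referenced result is mildly reassuring, but it shares the same Glx fit, so it isn't independent support.

Before Thursday, I'd check these, in order:

1. Find out which Glx you tested. Osprey can report it from both the sum and the GABA-edited difference spectrum. In adults, sum Glx tends to vary more and can track linewidth, so I'd trust an effect found only there less. This doesn't hold everywhere, so check each one's coefficient of variation (SD/mean) and correlation with linewidth. Report both separately, saying which you tested first. Inspect the fits and overlay the group mean spectra too, as the tables won't show a bad baseline.

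2. Compare data quality between groups. Restless patients and a difficult region like the thalamus can produce biased fits. Look at linewidth, signal-to-noise and frequency drift, which alters Glx co-editing in the difference spectrum, then rerun with linewidth as a covariate. If movement came late, reprocess the first half of everyone's scan, keeping complete editing cycles.

3. Test tCr against water. If it's higher in patients, the denominator explains part of the result. Compare voxel tissue fractions too, and use tissue-corrected water values.

4. Plot individuals, marking those on pregabalin, which could plausibly lower Glx. With only about eight users, look at whether the effect keeps its size without them, rather than its significance. The same plot will show whether a couple of people drive it.

There probably is a paper, led by the GABA+ and glutathione results you set out to obtain. Give their confidence intervals, since this sample can only reliably detect large differences, around 0.8 standard deviations. If Glx survives the checks, include it as exploratory, with both references and the absent pain correlation, which says little at this sample size. If it doesn't, report it with the likely confound.

On Thursday I'd say, "We found no clear difference in the primary outcomes, and a possible Glx reduction that needs replicating." Plan on at least 40 per group, with short-TE PRESS or semi-LASER in the same voxel as the primary Glx measure.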